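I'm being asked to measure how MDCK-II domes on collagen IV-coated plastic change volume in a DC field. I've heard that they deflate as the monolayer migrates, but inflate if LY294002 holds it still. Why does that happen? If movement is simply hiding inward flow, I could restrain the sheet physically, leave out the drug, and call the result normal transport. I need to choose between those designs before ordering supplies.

The cause isn't known. Migration might damage the dome's rim and conceal inward flow. Alternatively, inhibiting PI3K might change transport, the tightness of junctions or the tension in the wall. Seeing the drug both stop the sheet and switch the response doesn't tell me that one produces the other.

That decides it. Physical restraint would rest on an unproven explanation, whereas inflation with LY294002 is established for my cells and surface. I'll use the drug and give up the label "normal transport". Simply measuring untreated shrinkage wouldn't earn that label either, since a dome that leaks or caves in loses volume just as one that pumps outward does.

First I'll lift off any silicone stencils so they can't take up the compound. Then I'll incubate in 25 µM LY294002 at 37 °C for 60 minutes and perfuse that same dose throughout. I'll stay away from 50 µM, which turns migration around.

There will be four conditions: field plus drug, drug alone, field alone and neither. My opening schedule will be one hour with the current off, four at 7.5 V/cm and three with it off again, with unstimulated dishes imaged for just as long. Every ten minutes I'll collect confocal slices 1 µm apart, covering each dome and the monolayer beside it.

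For the inhibited cultures, I'll choose domes solely by how little their surroundings move, with volumes hidden. Only then will I compare changes from baseline.

Should untreated domes inflate in my field, I can drop the drug. Continued migration under the drug means adjusting the dose, and deflation in a still region means looking for leaks. If drug alone gives as much swelling as drug plus field, the field gets no credit. If the stimulated domes swell more, I'll report field-driven inflation under PI3K inhibition. LY294002 goes on the order.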